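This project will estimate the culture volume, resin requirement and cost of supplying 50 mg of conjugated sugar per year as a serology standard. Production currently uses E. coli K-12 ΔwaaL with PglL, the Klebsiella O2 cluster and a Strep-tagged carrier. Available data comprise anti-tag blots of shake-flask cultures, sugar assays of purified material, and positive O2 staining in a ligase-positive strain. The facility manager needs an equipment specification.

The host will be settled before costing, because it could change the required volume roughly tenfold. K-12 retains native O-antigen genes after waaL is removed, and these suppress conjugate formation in some systems.

We will first calculate conversion as whole-ladder signal divided by ladder plus unmodified carrier, using unsaturated, background-subtracted images. O2 antiserum and a PglL-free control will establish ladder identity. High conversion will justify keeping the present strain.

Low conversion will trigger Lambda Red deletion of wbbH through wbbL and marker excision, with wecA and required precursor genes preserved. Both strains will carry identical plasmids and receive 1 mM IPTG at OD600 0.6-0.8, followed by 10-12 hours at 30 °C. Evidence for a benefit covers few systems, so the budget will assume none until it is measured.

Selection will rest on purified conjugate sugar per litre, since reduced carrier expression can inflate conversion. Annual volume will equal 50 mg divided by that yield in mg per litre. Resin will be sized from the selected strain's total tagged protein, because unmodified carrier also binds.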